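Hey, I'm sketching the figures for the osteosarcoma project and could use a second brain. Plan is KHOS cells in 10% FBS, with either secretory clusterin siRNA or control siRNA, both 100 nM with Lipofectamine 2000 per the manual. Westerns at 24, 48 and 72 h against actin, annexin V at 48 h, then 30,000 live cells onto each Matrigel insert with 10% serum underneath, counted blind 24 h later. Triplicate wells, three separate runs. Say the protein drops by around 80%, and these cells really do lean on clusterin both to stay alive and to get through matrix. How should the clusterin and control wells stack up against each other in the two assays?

The cells first meet lipid and 100 nM siRNA, which can cause some death and slow movement regardless of target. Both groups receive the same exposure, however, so this mainly shifts their shared baseline. It would have to kill or immobilise most control cells to hide the effect of an 80% knockdown, which is unlikely with a standard transfection and would be obvious in those wells.

As clusterin falls, dependent cells enter apoptosis and some detach. Discarding the medium would lose them and understate the difference, so floating and attached cells should be pooled for annexin V.

Next, 30,000 live cells go onto each insert, which removes earlier cell loss from the comparison. Some clusterin-depleted cells will nevertheless be in early apoptosis or die during the following 24 hours, and never reach the underside. As a rough illustration, 20% extra loss could lower the count by about a fifth on its own. That adds to the stipulated invasion defect without changing its direction, and a parallel viability well would show its share. The 48 and 72 h blots confirm that knockdown spans the invasion period.

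The figures should therefore show a higher annexin V-positive percentage at 48 h and fewer invaded cells per insert with clusterin siRNA than with control siRNA. Controls should show modest background apoptosis and substantial invasion. The bar heights remain schematic, since an 80% protein loss need not produce an 80% change in either assay.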